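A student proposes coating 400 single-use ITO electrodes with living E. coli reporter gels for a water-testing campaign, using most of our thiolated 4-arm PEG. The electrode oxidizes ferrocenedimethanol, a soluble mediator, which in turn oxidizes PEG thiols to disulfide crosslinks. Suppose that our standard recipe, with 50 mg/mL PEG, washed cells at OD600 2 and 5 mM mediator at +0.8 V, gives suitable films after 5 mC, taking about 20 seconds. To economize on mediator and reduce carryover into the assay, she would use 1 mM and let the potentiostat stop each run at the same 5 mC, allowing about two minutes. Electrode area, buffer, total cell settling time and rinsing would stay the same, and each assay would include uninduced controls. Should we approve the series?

Five millicoulombs is about 52 nanomoles of electrons, so either recipe can make at most 26 nanomoles of disulfide. That makes her plan look equivalent. But a gel needs enough bonds in the same place. Ideally, about a third of the arms of a four-arm PEG must react before a network forms, and loops raise that threshold. Does equal charge preserve local conversion?

The run becomes six times longer, so diffusion distances grow about two and a half times. With a typical small-molecule diffusivity, oxidized mediator could spread roughly 400 micrometers instead of 160. If it reacts slowly with thiols, the same bonds are scattered through more liquid. If it reacts quickly, they form near the electrode, but partly linked PEG still has longer to drift away and be replaced by fresh polymer. Either way, conversion at the surface tends to fall. Because gelation has a threshold, I could get soluble clusters that rinse off while the potentiostat reports a perfect 5 mC.

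Could mediator recycling rescue this? A fivefold dilution taking only six times longer fits steady recycling, since diffusion alone would require about twenty-five times longer. So her timing is plausible, and I need not worry about exhausting the mediator. But recycling does nothing to hold the polymer in place, and I don't know how far above the gel point our standard films sit.

I also wonder about the cells. Settling time is matched, which largely removes that source of loading differences, and two minutes with less of a mild oxidant seems unlikely to harm them. The uninduced controls address background from carryover, but they cannot restore signal from cells washed away with a weak film.

The gain is small, since a soluble mediator should largely rinse out of a thin gel, while the stake is most of our PEG and 400 electrodes. I can't be sure of outright failure, but I think thinner or weaker films are more likely than not. I won't approve the series at 1 mM. She should coat it with the established 5 mM recipe.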